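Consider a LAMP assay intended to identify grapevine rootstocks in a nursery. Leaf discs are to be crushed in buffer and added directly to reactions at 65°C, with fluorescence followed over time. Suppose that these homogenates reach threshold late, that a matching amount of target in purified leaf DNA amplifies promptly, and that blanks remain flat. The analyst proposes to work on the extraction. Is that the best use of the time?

Slow amplification calls for primer changes when the delay belongs to the primer set, in which case it appears with clean template as well. Removing bases from the 5′ ends of both F1c and B1c is then worth screening. It often speeds the reaction in the setting where it is established, namely one gene on a plasmid, at thousands of copies, with guanidine added.

Here the same primers amplify purified DNA promptly. The delay comes with the crude material, and changing stem length removes none of the inhibitors that crushed leaves release. Grapevine tissue is rich in polyphenols and polysaccharides, both of which can interfere with amplification.

The ordinary remedy therefore applies. Test fivefold and tenfold dilutions of the homogenate, an extraction buffer containing polyvinylpyrrolidone, or a quick DNA cleanup. Include purified DNA and a blank in each run, and check that dilution leaves enough target for consistent detection. The analyst should retain the primers and adopt the simplest preparation that gives timely, reliable amplification.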